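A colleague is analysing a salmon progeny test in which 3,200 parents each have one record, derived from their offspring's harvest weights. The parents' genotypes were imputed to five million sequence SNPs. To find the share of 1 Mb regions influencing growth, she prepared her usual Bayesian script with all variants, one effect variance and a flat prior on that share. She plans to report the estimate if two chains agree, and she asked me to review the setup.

Imputation has supplied over 1,500 SNPs per record without adding any phenotypes. Regions that dense can probably fit noise well enough for both chains to agree that nearly all are active. Switching to regional variances would tie the share, P, to its start, because tiny variances substitute for exclusion.

I recommended a preliminary run on about 50,000 evenly spread SNPs, retaining the single variance. Its prior mean should be Va/(H × P₀ × W × k), where Va is additive variance, H is mean heterozygosity, P₀ is the starting share, W counts regions and k = 10. Each of an included region's m SNPs enters with probability min(1, k/m). Chains begun at 0.04 and 0.4 draw P from Beta(1 + w, 1 + W − w), given w included regions.

Her sequence run should then fix P at that posterior mean, and at each credible limit in turn, using k = 2 and a recalculated prior.

Because support is limited to simulations in another species, she should first try recovering a known P simulated on her salmon genotypes. Failure would call for further thinning or a range of assumed shares.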